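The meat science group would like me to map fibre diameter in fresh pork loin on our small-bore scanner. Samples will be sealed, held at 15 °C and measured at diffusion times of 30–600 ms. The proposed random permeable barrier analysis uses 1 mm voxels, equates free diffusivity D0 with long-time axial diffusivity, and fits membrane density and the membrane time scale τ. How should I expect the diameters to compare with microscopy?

People will ask about drying during the scan, but sealing takes care of that. I'm less comfortable with a relationship that is declared without being measured. The calculation has no way to reject it, so any discrepancy gets reported as a property of the sample. I remember this from fruit flies, where two copies of an eye colour reporter are assumed to give twice the pigment of one. At some sites they give much more, nobody knows why, and the silencing calculated against that baseline comes out too weak.

My version of the doubling is a one-to-one ratio between D0 and axial diffusivity. In healthy human legs, fitted D0 is only about 0.9 times the axial value, and overstating it lowers diameter and raises permeability. I therefore suspect that my diameters would fall short of microscopy, though cool, dead muscle may behave differently.

To find out, I'll average radial diffusivity over a large region of each loin and free all three parameters. If D0 comes out below mean axial diffusivity at times over 50 ms, the proposed setting is too high. For the maps, I'll multiply each axial value by the batch's measured ratio and bracket τ around the regional estimates, without borrowing human limits. I'll compare my histograms with random parameter draws, which also resemble real muscle. The group will get diameters only, because constrained permeability would mainly restate my D0 and τ limits.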